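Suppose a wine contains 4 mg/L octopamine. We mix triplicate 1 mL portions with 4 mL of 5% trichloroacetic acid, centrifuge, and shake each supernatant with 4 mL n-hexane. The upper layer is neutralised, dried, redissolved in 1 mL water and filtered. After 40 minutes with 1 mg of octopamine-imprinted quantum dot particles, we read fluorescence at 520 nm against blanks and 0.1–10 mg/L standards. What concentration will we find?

At first sight, we should find about 4 mg/L. Each portion contains 4 µg of octopamine, and although we dilute it fivefold with acid, drying and redissolving in 1 mL restores the original volume. That would put us comfortably within the calibration range.

This assumes that the octopamine follows the material we keep. We might lose a little in the pellet or on the filter, and residual wine components might alter the fluorescence, but the step that could remove nearly all of it is the solvent partition. We therefore need to know which layer holds it and which layer we take.

Octopamine is a small, polar molecule with two hydroxyl groups and an amine. In trichloroacetic acid, at roughly pH 1, the amine is essentially fully protonated, so it stays in the water. Hexane has a density of about 0.66 g/mL and floats, and the small amount of ethanol from the wine changes neither fact. The upper layer is thus the defatting wash. By keeping it, we dry down traces of lipophilic material and discard virtually all the octopamine. Neutralising afterwards cannot recover it.

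Even reaching our lowest standard, 0.1 mg/L, would require 2.5% recovery, equivalent to accidentally carrying over about 125 µL of the 5 mL aqueous phase. With a clean separation, all three replicates should read close to the blank, and their agreement would only reflect the same mistake made three times.

To measure the wine, we should discard the hexane and neutralise, dry and redissolve the lower aqueous layer, using wine spiked before extraction to check recovery and matrix-matched standards to allow for the remaining salts and pigments. With the procedure as written, we will find essentially no octopamine, below the 0.1 mg/L bottom of our range, even though the wine contains 4 mg/L.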